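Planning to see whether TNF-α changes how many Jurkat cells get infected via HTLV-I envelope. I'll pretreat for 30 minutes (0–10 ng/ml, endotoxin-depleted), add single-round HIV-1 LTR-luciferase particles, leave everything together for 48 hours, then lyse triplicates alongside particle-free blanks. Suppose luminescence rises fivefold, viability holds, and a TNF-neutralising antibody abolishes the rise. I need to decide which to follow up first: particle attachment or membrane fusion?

Let's follow one Jurkat cell through the experiment. Within minutes of meeting TNF-α, it degrades IκB and sends NF-κB into the nucleus. Particles then attach and fuse, and over the next several hours to a day their genomes are reverse transcribed and integrated. We never wash out the TNF, so the new provirus arrives in a stimulated cell. Its HIV-1 LTR carries two NF-κB sites, and luciferase accumulates under that stimulation until we lyse.

Could more light per infected cell explain everything? We would need fivefold more expression, and severalfold induction is ordinary for this promoter in TNF-treated Jurkat cells. The HTLV-I envelope determines how the particle enters, but has no say over the promoter afterwards.

Our controls can't separate these explanations. The antibody blocks promoter activation just as it would block an entry effect, the blanks contain no reporter, and good viability only argues against toxicity. An entry effect remains possible, but we need none to explain the result.

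So we should follow up neither attachment nor fusion yet, because the likeliest reading is increased LTR transcription. Let's infect without TNF, wash, and add it at about 24 hours, with a reverse transcriptase inhibitor in both treated and untreated wells to stop late infection. A similar rise would place the effect after entry. VSV-G particles carrying the same reporter should also show it. To answer the original question, we can measure integrated proviruses per cell by Alu-PCR. Only if those increase specifically with HTLV-I envelope should we turn to attachment and fusion.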